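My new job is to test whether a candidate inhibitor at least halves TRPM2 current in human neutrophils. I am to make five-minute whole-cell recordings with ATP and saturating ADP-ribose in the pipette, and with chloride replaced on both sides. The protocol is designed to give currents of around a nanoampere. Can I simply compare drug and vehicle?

I would worry if I were chasing a few picoamperes. Dialysed neutrophils develop an anion current over minutes, and even gluconate carries some, so tiny signals need perforated patch or gluconate plus NPPB.

My signal, though, will be around a nanoampere. With chloride replaced inside and out, the leftover anion current is far too small to mimic or conceal a halving. An additional blocker would gain me nothing. I will use the solutions as written, interleave drug and vehicle cells, and compare current densities at the same time after break-in.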